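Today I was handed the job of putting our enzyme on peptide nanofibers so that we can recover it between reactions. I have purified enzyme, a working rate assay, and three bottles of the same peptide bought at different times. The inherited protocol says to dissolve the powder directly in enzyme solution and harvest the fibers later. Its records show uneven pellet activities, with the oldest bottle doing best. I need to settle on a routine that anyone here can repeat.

I should grow the fibers alone, clear away unassembled peptide, and add the enzyme last. Dissolving powder in enzyme solution gives the protein its largest possible dose of monomer, which may inhibit it even if fibers do not. The oldest bottle might be winning because it partly assembled on the shelf. I cannot count on that happening again.

The evidence for this comes from RubisCO and a handful of similar peptides, so I will first compare our enzyme in buffer, in fresh peptide, and with isolated fibers, matching the peptide concentrations. Electron micrographs should help explain the bottles.

For the routine, I want fibers charged oppositely to the enzyme. I will make up 2.5–5 mM peptide, sonicate briefly, and wait three days at room temperature. Waiting still leaves some monomer, so I must pellet the fibers for an hour at around 400,000 g and 4 °C and take them up in new buffer. The enzyme then gets 16–20 hours at 4 °C to attach before another spin.

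For each bottle, I will divide total pellet activity by that of a matched soluble control. If my explanation holds, the bottles should now agree much more closely.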